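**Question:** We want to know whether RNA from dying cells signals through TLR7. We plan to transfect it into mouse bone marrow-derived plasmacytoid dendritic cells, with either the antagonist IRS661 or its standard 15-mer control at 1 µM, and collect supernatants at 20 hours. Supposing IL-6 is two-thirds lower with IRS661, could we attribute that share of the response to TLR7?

**Best answer:** Both arms receive an added compound, so nothing shows the undisturbed response. If the reference is active, the gap between arms mixes two effects. Microscopists meet this with dextran, a supposedly passive tracer that inexplicably gathers around the division spindle in worm embryos. Dividing by its signal can wipe out a protein's real enrichment there.

Your tracer's counterpart is the 15-mer, although your error would probably run the other way. It can add IL-6 to the reference wells, so you could see a gap even if IRS661 blocked nothing. You therefore couldn't assign that share to TLR7.

Despite its label, this oligo at 1 µM can make these cells release IL-6 and IFN-α unprompted. It also lifts IL-6 responses to the agonist polyU while scarcely changing agonist-driven IFN-α, though the evidence is from a single laboratory. Switch to an equimolar scramble of IRS661, a phosphorothioate 20-mer with the inhibitory motif disrupted and no CpGs or guanine runs. Run vehicle, scramble and IRS661 with medium, reagent alone and complexed RNA. Require the scramble to match vehicle on both cytokines in all three, then check that inhibition comes out the same against either reference.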